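A mouse splice-donor mutant reported to lack its protein in macrophages can still show that protein in embryonic fibroblasts. Anyone who adopts it as a negative control then gets a band where they expected a blank. This happens with the Atchoum allele of GCN2, a substitution at the sixth base of intron 2. Expect a total GCN2 band in these fibroblasts whether they are unstimulated, UV-treated or virus-infected.

The likely explanation is that the damaged splice site still lets some transcripts yield protein. A true difference between cell types isn't established, because macrophages might also make protein that a less sensitive assay misses. The remaining protein shouldn't be assumed to be either full-length or functional.

When GCN2 must be absent, use the exon 12 deletion, Eif2ak4^(tm1.2Dron). Its fibroblasts show neither total nor phosphorylated GCN2 under the same treatments. Switching gives you a clean negative control at the cost of another mouse line, though it won't necessarily change your biological conclusion.

In general, an intronic substitution leaves the coding exons intact, and a blank lane shows only that one assay detected nothing in one sample. Whether protein remains depends on the allele, and many splice mutants are effectively null. The mutation's position may well matter, since changes to the two nearly invariant donor bases usually disrupt splicing more severely. With another splice allele, or a new cell type or antibody, treat null status as unknown and run one blot before relying on it.

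Probe for total protein in mutant cells, both untreated and under your experimental conditions, beside a wild-type dilution series and a validated null of the same cell type. Use an antibody whose epitope lies outside any skipped exons. A band in all three genotypes suggests cross-reactivity, so try another antibody.

A blank remains the right prediction for a splice mutant already verified as blank in your cells and conditions, with your antibody and a working positive control. Comparing the mutant with wild type alone is also fine if you are asking only whether that mutation has a phenotype.

If only wild type shows the band, proceed with the splice mutant and report your detection limit. If the mutant shows a band that the null lacks, treat the allele as leaky and use the null for every experiment that depends on the protein being absent.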